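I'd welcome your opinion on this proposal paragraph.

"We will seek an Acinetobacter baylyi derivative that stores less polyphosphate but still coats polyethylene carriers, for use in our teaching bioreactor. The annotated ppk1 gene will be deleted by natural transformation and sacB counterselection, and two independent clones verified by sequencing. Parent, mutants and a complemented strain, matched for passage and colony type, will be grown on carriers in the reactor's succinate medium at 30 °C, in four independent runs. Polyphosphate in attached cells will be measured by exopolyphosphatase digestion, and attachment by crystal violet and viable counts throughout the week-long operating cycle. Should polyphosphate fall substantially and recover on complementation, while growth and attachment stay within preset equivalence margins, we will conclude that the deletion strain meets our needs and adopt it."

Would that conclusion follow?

The conclusion is a practical one about a particular strain in a particular reactor, so it depends on whether the measurements compare parent and mutant fairly under those conditions.

One concern is that crystal violet stains matrix and dead cells as well as living ones, and can adsorb to the carrier. Background from identical polyethylene should be similar across strains, but staining per cell need not be, since losing polyphosphate could alter the cell surface. Viable counts cover that weakness, although they depend in turn on how readily cells detach and disperse. A poorly coating mutant would have to look normal by both methods throughout the week to pass wrongly, which seems unlikely. Matching passage and colony type also limits the chance that a spontaneous adhesion variant masks a defect.

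The polyphosphate comparison could mislead if the mutant simply supplied fewer cells, but the attachment measurements would expose that. Exopolyphosphatase assays can also underestimate very short chains, so a shift in chain length might exaggerate the fall. However, Ppk1 is a principal source of long storage chains, and a substantial loss that reverses on complementation is most simply explained by reduced synthesis. Other enzymes might sustain a residual pool, but the aim is only less storage. If the medium supported little accumulation even in the parent, the required fall would not appear and the strain would not be adopted.

Finally, deleting ppk1 could impair motility or survival under starvation. Those defects matter here chiefly if they affect growth or coating, both of which are tested on the actual carriers, in the working medium, over the full cycle. Preset equivalence margins make similarity a positive finding, while two sequenced clones and complementation make an unrelated mutation an improbable explanation.

The conclusion would follow with reasonably high confidence if the stated criteria are met. The risk of adopting an unsuitable strain for these operating conditions appears low, and the work should go ahead as planned.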